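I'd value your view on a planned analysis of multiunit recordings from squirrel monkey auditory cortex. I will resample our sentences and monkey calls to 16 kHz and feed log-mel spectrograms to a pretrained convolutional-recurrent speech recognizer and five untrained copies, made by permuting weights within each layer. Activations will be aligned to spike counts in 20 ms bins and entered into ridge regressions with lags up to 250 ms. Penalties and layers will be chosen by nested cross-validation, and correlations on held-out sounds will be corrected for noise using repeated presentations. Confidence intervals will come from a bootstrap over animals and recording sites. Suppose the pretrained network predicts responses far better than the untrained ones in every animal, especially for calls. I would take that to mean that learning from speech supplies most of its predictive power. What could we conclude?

Let's look at what the gap between these networks would measure. Resampling to 16 kHz removes everything above 8 kHz, where squirrel monkeys hear well and some calls carry energy. That could limit prediction, but every network loses the same input, so it is unlikely to create the gap. Feature counts and lags are matched, nested cross-validation protects layer selection, and the noise correction uses the same denominator for every model at a site.

Permutation needs more thought, because we want it to remove learning while leaving a working network. It preserves each layer's weight distribution, but separates weights from the biases and any stored normalization statistics that suited them. Units may then fall silent or saturate. Large recurrent weights that behaved well in their trained arrangement can also produce chaotic activity when shuffled. Standardizing activations before regression cannot recover information already lost inside the network. All five copies could share this handicap, and it would recur in every animal, so the bootstrap would not expose it.

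That matters for the word "most". A log-mel spectrogram with 250 ms of lags is already a receptive field model, and well-behaved random features may improve on it. If the shuffled networks fall below that level, we would credit speech learning with predictive power that was available at the input. The larger gap for calls does not settle this, since calls could simply push a badly scaled network further outside its working range.

As planned, we could conclude that trained weights beat shuffled ones, but I am fairly confident that the stronger reading risks overstating learning. I would add two comparisons through the same pipeline: freshly initialized networks with stable recurrence and normalization calibrated on your training sounds, and a regression on the spectrogram alone. If both explain less than half the response variance captured by the pretrained network, we could reasonably attribute most of its predictive power to speech training.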